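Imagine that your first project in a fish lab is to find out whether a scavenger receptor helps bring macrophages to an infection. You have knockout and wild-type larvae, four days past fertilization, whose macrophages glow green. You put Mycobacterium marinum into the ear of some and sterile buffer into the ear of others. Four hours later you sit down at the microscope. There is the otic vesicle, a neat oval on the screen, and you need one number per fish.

You will want to count what is in the oval. Had you injected yesterday, at three days, that would have served you well. Today, macrophages get in less easily, and many finish their journey beside the ear. Leave them out and you discard part of the very response you came to measure, perhaps along with the difference between your genotypes.

So draw a second outline around the first. How far out? Nobody has validated a distance, which is why you run a pilot. In wild types, measure macrophage density moving outward from the wall. Where infected fish become indistinguishable from buffer controls, draw your line, and keep that distance for everyone.

Now write down the cells in the oval and the cells in the ring, and add them. That is your number. For each genotype, average it across infected fish and take away the buffer average, which covers residents and cells answering the needle.

We know this behavior from qualitative imaging, and its cause is unsettled. Make a few movies yourself, and check that the gathering falls within your outline.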